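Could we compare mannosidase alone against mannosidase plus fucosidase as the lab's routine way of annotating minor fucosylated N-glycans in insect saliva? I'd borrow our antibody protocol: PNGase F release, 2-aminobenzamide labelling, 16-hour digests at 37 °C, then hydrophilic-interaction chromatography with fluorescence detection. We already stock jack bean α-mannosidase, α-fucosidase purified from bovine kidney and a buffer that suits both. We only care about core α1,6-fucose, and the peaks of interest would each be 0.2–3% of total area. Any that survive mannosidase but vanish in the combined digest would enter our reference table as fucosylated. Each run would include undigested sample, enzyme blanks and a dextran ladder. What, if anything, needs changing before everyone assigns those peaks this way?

With insects, my first thought is core α1,3-fucose, but PNGase F won't release those glycans, so they can't be mistaken for yours. You will miss cores carrying both fucoses, which limits what the table covers. The blanks handle fluorescent material from the enzymes, and the ladder handles retention drift.

Now, why is a vanishing peak convincing with antibodies? The structures are known, the fucosylated ones dominate, and their products are obvious. Here you have unknown peaks at 0.2–3%, and disappearance is the entire evidence. So what else could remove one?

A glycan can survive mannosidase because terminal GlcNAc caps an arm, with no fucose involved. Kidney is rich in lysosomal glycosidases, including hexosaminidase, and a fucosidase purified from it may carry traces. Over sixteen hours, a trace could remove that cap, letting the mannosidase trim further. The peak would vanish only in the combined digest, exactly as your rule requires. I don't know that your lot does this, but enzyme blanks contain no substrate and cannot tell us. Nor could you reliably trace the product, since it may merge with the large peak from trimmed oligomannose glycans.

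Even a clean kidney enzyme cleaves several fucose linkages, so sensitivity wouldn't establish core α1,6. And fucosylated paucimannose glycans, common in insects, have exposed mannoses. They would move with mannosidase alone, so your rule would miss their original peaks.

So I'd change the routine before anyone fills in the table. Compare undigested sample with a digest using only a recombinant, α1,6-selective fucosidase that works on labelled glycans. Assign a peak only when its lost area reappears at the position expected for one fewer fucose, leaving it provisional if that product is obscured. Run a matched pair of GlcNAc-terminated standards, with and without core fucose, through the same incubation. Only the fucosylated one should move.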